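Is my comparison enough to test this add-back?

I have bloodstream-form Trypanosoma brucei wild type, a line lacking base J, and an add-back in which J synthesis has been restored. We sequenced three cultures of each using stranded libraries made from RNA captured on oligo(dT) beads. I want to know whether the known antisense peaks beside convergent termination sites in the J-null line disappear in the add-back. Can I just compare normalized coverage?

Most people would start by dividing each line's antisense coverage by wild type, and that is the right approach here.

A flat ratio can mislead when J-dependent peaks are sought in rRNA-depleted libraries. Those carry roughly 10–100 times more baseline antisense, which probably swamps the peaks, so even a failed rescue could look normal. Your RNA was captured on oligo(dT), so you already have the low-background fraction in which these peaks show. You need no second preparation for this question.

Count each strand in 5 kb windows with 1 kb steps, defining antisense by the direction of each transcription unit. Convert to reads per million mapped reads, then plot the null and add-back ratios against unit boundaries. Check that sense coverage is stable and that the replicates agree.

The null is your positive control. If it shows the peaks and the add-back returns to a ratio near one, report that restoring J reverses the local accumulation of poly(A)-selected antisense RNA.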